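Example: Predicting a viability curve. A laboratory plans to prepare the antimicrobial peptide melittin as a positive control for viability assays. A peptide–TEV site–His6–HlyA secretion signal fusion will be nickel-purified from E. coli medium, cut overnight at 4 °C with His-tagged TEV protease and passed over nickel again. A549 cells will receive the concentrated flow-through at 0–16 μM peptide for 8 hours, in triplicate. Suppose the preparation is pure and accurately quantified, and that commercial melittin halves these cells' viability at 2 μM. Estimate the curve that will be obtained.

Melittin kills cells by binding their membranes as an amphipathic helix and making them leak. This takes minutes, so 8 hours is ample, and the dose response is usually steep.

The product is not quite commercial melittin, however. TEV cuts after the glutamine of its recognition sequence, so the peptide retains ENLYFQ at its C-terminus and ends in a free acid instead of an amide. The glutamate and the terminal carboxylate lower the net charge from about +6 to +4. Could that spoil it as a positive control?

The top dose is eight times the commercial peptide's half-maximal concentration, so potency would have to fall roughly fourfold before killing at 16 μM became clearly incomplete. A loss that large is unlikely. All 26 native residues remain, including the hydrophobic N-terminal region that enters the bilayer and the basic KRKR cluster, and the extension lies beyond them. Binding to the largely neutral outer face of a mammalian membrane also depends heavily on hydrophobic contacts. The lower charge may weaken binding somewhat, while the added leucine, tyrosine and phenylalanine should, if anything, favour it. The tail may therefore move the midpoint modestly, but the whole fall should still fit within the chosen range.

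The expected result is a steep, descending sigmoid similar to that of commercial melittin. As rough estimates, viability will be 85–100% of the untreated value at 0.5 μM and below, will begin to fall around 1 μM, will cross 50% at about 2–4 μM, and will be below 20% at 8 μM and close to zero at 16 μM.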